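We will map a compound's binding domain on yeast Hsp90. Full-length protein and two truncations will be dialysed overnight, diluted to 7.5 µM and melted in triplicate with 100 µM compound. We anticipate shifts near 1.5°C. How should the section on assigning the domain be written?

So much additive for so little signal raises the possibility that any similar material would register. Harmless and harmful yeast alike raise electrical resistance across cultured gut cells, possibly just by settling there, which mimics a tighter seal. Here, loose association could mimic a pocket.

With Hsp70, detergent can give a small shift that disappears on truncation, probably through hydrophobic contacts, so that pattern need not mark a site. Findings differ between laboratories, and for Hsp90 this is only a suspicion. Test it as follows.

1. Run vehicle, compound, a known ligand and 100 µM CHAPS on every construct, matching buffer and DMSO.
2. Compare the shifts' sizes and signs, since detergents can also destabilise.
3. Assign a domain only if an independent titration saturates with plausible stoichiometry and the construct comparison agrees.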